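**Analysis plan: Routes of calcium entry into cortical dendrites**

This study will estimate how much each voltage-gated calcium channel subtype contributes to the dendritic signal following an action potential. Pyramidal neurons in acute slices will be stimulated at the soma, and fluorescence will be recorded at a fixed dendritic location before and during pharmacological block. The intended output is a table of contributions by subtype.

We will treat 1 − drug/control as an approximate share only where block is selective and the local spike is unchanged. That condition can fail badly. In proximal apical dendrites of mouse layer-5 neurons, ML218 plus NNC 55-0396 reduces spike height, so the calcium loss probably overstates T-type entry. N-type block removes BK potassium channel activation, prolonging the spike and increasing calcium. Evidence across laboratories is mixed, so we will check both signals for every species, cell type and location used.

**Calcium.** We will record 2 mM Cal-520FF at about 20 kHz, fit ΔF/F with a product of sigmoids, and differentiate the fit to estimate the current's time course.

**Local voltage.** This measurement decides how each drug is interpreted, since somatic stability is insufficient. We will match imaging site and drug delivery, using separate cells if needed. Cells will be loaded with JPW1114 for 30 minutes, repatched without dye and imaged at 20 kHz. We will correct bleaching and average about four trials, without millivolt calibration.

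**Waveform comparison.** In 8–10 cells per blocker, we will compare heights, align peaks and subtract control from drug. Differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak will be judged against prestimulus noise. Widening in the first window, ahead of peak calcium current, will suggest tight BK coupling.

**Early widening or increased calcium.** We will apply 1 μM iberiotoxin, add the blocker, and calculate 1 − (signal with both)/(signal with iberiotoxin). A reversed sign relative to the blocker alone will support coupling, while similar reductions will suggest little BK distortion. These estimates will be labeled as applying to broadened spikes.

**Smaller spikes.** We will report both reductions, mark the share unresolved, and test a chemically unrelated blocker.

**Missing voltage data.** We will list unranked drug-sensitive fractions and state that spike changes may contribute.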